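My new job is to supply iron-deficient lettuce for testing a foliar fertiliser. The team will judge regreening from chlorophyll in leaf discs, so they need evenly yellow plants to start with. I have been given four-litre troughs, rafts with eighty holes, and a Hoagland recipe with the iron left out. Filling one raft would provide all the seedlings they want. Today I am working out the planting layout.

A full raft leaves each seedling 50 ml. I might expect that to exhaust residual iron quickly, yet crowded Arabidopsis stays greener without iron. The likely explanation is that its activated iron transport also draws in manganese and zinc, which add to the yellowing, and neighbours divide up the available dose. That dose is concentration multiplied by volume and divided by head count, so ten seedlings per trough would each get eight times as much as eighty would.

Lettuce uses the same broad iron-uptake strategy, but I do not know that it responds alike. I will try replicate troughs of ten, forty and eighty, with matching iron-fed troughs. All will get undiluted manganese and zinc, adequate sulphate and simultaneous solution changes. Chlorophyll per disc area in leaves grown during starvation will decide the layout, and I will ask for more troughs now in case ten works best.

Sprayed and unsprayed plants must then keep the same volume each. Otherwise, I could give the fertiliser credit for greenness that came from a fuller trough.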